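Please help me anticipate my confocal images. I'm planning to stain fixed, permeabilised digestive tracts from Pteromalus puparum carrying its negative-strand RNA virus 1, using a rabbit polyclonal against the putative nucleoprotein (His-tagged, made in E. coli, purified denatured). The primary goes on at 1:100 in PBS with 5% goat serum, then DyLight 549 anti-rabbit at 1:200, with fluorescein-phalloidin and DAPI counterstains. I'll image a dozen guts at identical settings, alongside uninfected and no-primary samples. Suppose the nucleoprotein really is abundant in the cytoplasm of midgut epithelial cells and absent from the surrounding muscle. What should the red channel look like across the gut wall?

An antiserum raised against denatured nucleoprotein should recognise several linear epitopes, and with an abundant target in permeabilised tissue it should stain well.

Could gut autofluorescence or binding to wasp proteins imitate that signal? Either would have to rival an abundant antigen in brightness, and nothing here suggests that it would. Autofluorescence would also appear in your no-primary samples, and cross-reaction with wasp proteins would appear in the uninfected guts, so at identical settings neither should be mistaken for virus. Expect those controls to be dim, perhaps with some glow from gut contents.

In an optical section across an infected midgut wall, you should see a bright red band of epithelium, with diffuse or punctate signal filling the cytoplasm around darker, DAPI-positive nuclei. Outside it, the circular and longitudinal muscle fibres will be green with phalloidin and at background in the red channel. The red signal should stop at the base of the epithelium, just inside that green muscle layer.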